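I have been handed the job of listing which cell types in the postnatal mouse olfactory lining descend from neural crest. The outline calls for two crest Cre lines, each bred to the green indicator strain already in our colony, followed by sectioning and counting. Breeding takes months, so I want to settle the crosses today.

What would a dark cell tell me? It might never have seen Cre, might have escaped recombination, or might have recombined without making detectable protein. Changing only the driver cannot separate these.

Our strain is CAG-CAT-EGFP, which can skip receptor neurons while marking adjacent cells under both Wnt1-Cre and P0-Cre. Yet some of those neurons do label when P0-Cre is paired with ROSA26-lacZ. Not every lab sees the same thing, and silencing is an unproven explanation, so I need to check here.

I will order ROSA26-lacZ now, for its different locus and promoter, and breed both reporters to each driver. Each also gets a germline Cre cross. At my scoring age, labelled cells divided by marker-positive cells should approach 100% for every type. That establishes only expression, so I also need evidence of recombination at the stage when my drivers act.

I will detect both reporters with antibodies against Cre-negative controls and sample widely. Any empty category lacking either validation goes into my table as "uninformative".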